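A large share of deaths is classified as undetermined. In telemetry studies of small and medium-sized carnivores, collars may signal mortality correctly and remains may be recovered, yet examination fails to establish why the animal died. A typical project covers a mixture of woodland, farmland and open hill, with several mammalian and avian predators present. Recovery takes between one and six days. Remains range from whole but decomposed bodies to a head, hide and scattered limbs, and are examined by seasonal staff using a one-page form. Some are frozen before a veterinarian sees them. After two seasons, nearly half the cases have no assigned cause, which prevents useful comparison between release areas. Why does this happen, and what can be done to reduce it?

The likeliest reason is slow recovery, because scavenging and decay erase the evidence within a day or two. Inconsistent examination and freezing add to the loss. Compare undetermined rates by delay and examiner to see which matters most.

- Check signals daily, use a four to eight hour mortality switch, and aim for recovery within 24 hours.
- Train staff to photograph the undisturbed site, record tracks and feeding signs, and swab wounds and collars for predator DNA.
- Send remains chilled for necropsy within 48 hours, freezing only if delayed. Even scraps deserve skinning, since bleeding around punctures separates killing from scavenging. Check the mouth first, as a small carnivore that bit an eagle may retain feathers. Have any identified, since they could also come from prey or scavengers.
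- Use written criteria for confirmed, probable and possible causes, allowing "predation, species unknown".

Have a pathologist rescore existing cases, and compare areas on overall survival, keeping undetermined deaths in the analysis.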